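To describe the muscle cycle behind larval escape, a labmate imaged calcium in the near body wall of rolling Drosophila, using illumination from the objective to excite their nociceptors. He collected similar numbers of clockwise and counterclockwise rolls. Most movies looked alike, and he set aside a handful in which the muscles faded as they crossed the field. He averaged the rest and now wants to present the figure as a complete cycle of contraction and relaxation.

He should retrieve the discarded movies first, since they may be his only views of relaxation. Larvae roll toward the stimulated side when nociceptors are activated. If that side faces the objective, about 80% of rolls display muscles tightening into the C-bend. His consistent majority therefore probably represents half the cycle. Both rotation directions can show that same half.

I recommend rebuilding the figure as follows.

1. Obtain the missing phase deliberately. The existing trigger is good for recruitment, but delivers a relaxing view only about once in six rolls. He can collect accordingly or stimulate the downstream Goro command neurons, which make both views available.
2. Use movies taken at about 60 frames per second, given that a revolution takes around 1.6 seconds.
3. Classify visible phase independently of direction, publish the totals before exclusions, and make separate averages for contraction and relaxation.
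4. Require shortening as well as brightening to call activity. Verify in a few tracked muscles that ΔF/F grows toward the bend.
5. Convert time to phase = (t − t0)/T, with t0 marking the centering of a middle segment's ventral midline and T the time to its next centering.
6. Read onsets from the contraction set alone. Losing a muscle in the blur of the bend does not show that it stopped working, and a quiet muscle is only undetected in the phase shown.

A sound figure will show nearly synchronous homologs along the body, a wave passing from ventral to dorsal on one side and back down the other, and mirrored patterns for opposite directions.

Neither the proportion nor its cause is firmly established, so his own counts should guide further collection. Lighting the far side would test the explanation. It should reverse the bias unless the imaging light dominates activation, but that prediction is untested.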